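What does an inhibitor actually take away? PF-4708671 stops the kinase S6K1 from working, and tubulin acetylation falls. You might conclude that acetylation needs catalysis. But the drug also drives up the kinase's own phosphorylation, possibly draining a dephosphorylated form that supports acetylation without catalyzing anything. When two functions live in the same machinery, a tool can hit both while we give all the credit to one.

Now let's turn to yeast.

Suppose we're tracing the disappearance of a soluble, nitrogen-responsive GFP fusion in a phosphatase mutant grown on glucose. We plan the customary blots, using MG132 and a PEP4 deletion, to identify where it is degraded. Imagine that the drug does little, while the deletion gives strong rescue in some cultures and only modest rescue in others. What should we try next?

You could repeat until the error bars shrink, but you would still have one tool with several possible effects. Our deletion is the drug, and vacuolar digestion is catalysis. The counterpart of that overlooked kinase form may be a nutrient signal that marks our protein for disposal, since the vacuole supplies amino acids. Nobody should treat that mechanism as settled, but it would have us crediting the vacuole with a protein it never receives.

Indeed, PEP4 deletion can return a protein to nearly normal abundance while leaving it in the cytoplasm. So go to the microscope. Stain vacuoles with CMAC and score individual cells from independent cultures, since only some may be rescued. Next, ask whether the mutant that still has Pep4 shows luminal fluorescence and free GFP at about 27 kDa. Then compare band mobility before and after phosphatase treatment, suspecting an upstream change if the deletion reduces phosphorylation. Without vacuolar accumulation and Pep4-dependent GFP release, report the site as unknown.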